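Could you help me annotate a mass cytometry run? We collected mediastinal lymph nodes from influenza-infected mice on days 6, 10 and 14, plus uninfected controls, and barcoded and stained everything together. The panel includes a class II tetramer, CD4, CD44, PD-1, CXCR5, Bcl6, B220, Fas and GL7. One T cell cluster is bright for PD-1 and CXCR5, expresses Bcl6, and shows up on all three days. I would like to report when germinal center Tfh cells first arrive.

The customary move is to label that cluster GC-Tfh throughout, but this dates their arrival too early. Cells acquire that surface profile before germinal centers (GCs) form, while carrying only about as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Pooled clustering can merge them with mature cells that contain far more.

Separate the data by mouse and day. Among tetramer-positive CD44^hi CD4+ cells, draw CXCR5-negative, intermediate and high gates that stay fixed across samples. Export mean Bcl6 counts without arcsinh transformation, including those of naive CD4+ cells, and compute (high − naive) / (intermediate − naive). Expect roughly 1 before GCs form and a much larger value at their peak. Show the raw means as well, because the denominator can move.

Next, count Fas+ GL7+ B cells, and look for GL7+ IgD-negative areas in sections from matched mice. Report arrival as the first sampled day when GCs exist and high-gate Bcl6 clearly exceeds the intermediate level.

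Findings differ between laboratories, so confirm the rise in your own run before naming the cluster.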